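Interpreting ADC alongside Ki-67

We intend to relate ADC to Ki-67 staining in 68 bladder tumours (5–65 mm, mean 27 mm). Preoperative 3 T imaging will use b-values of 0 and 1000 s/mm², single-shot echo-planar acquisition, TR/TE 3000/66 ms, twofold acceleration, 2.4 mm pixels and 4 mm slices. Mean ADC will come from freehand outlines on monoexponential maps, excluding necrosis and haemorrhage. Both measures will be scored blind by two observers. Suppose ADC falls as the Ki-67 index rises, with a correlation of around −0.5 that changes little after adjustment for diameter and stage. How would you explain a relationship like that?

ADC reflects how far water diffuses over a few tens of milliseconds. Cell membranes and narrow extracellular spaces hinder that movement, so densely packed tissue has a low ADC. Ki-67 marks cells in the division cycle. Bladder tumours with many cycling cells tend to be higher grade, with crowded cells, large nuclei and less loose stroma, all of which favour a lower ADC.

Could the imaging itself produce the trend? With 2.4 mm pixels, 4 mm slices and echo-planar blurring, edge voxels can include bladder wall or urine, which has a much higher ADC. That could matter in a 5 mm lesion, but a 27 mm tumour spans about eleven pixels and six or seven slices. To create the correlation, contamination would have to be greater in tumours with low Ki-67, most plausibly because they are smaller. Adjusting for diameter should then weaken the relationship substantially, and it does not. The remaining edge error should mainly add scatter.

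I would therefore explain the result biologically: more proliferative tumours have a denser structure that restricts water movement, even at similar size and stage. The link is indirect, since ADC senses tissue architecture rather than division itself. A correlation of −0.5 corresponds to about a quarter of the variance, which is reasonable when comparing an imaging average with a small stained sample. ADC would be a moderate, noninvasive indicator of proliferation, though too imprecise to replace staining in an individual patient.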